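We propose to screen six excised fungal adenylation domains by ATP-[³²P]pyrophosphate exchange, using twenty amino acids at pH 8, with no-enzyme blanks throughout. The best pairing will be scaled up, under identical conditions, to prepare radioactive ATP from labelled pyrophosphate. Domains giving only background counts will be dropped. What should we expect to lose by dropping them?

Review: Pyrophosphate sticking to the charcoal is the obvious worry, but your blanks account for it.

More interesting is that candidates are rejected for lacking one signal. That loses good ones whenever the signal demands more than the wanted activity does. Fungal cells can fuse normally yet score poorly in a colony count, probably because the fused cells fail to grow. Likewise, a working adenylation domain can be silent in exchange, probably because its reaction barely reverses. Anyone assigning substrates should rescreen it by hydroxylamine trapping.

Your goal, however, is labelled ATP, which is exactly what the screen counts. A domain that activates amino acids but puts no label into ATP is useless to you. Expect to lose nothing that would serve under these conditions. Subtract the blanks, rank the pairings by charcoal-bound counts, drop the silent domains and scale up the winner.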